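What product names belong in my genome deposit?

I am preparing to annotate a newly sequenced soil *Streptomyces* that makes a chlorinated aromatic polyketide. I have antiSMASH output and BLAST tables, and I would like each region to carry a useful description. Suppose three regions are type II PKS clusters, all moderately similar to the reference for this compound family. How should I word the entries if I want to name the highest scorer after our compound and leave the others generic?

Settle which region deserves the name first, because other people's annotations will inherit it. With moderate matches, a *Streptomyces* producer can trail another cluster on all the core genes. That other cluster can even be the only one whose leading database hits include the pathway for a similar molecule.

I would try following the chlorine. Search the entire assembly by tblastn with characterized halogenases from aromatic polyketide pathways. If the best hits accompany a complete minimal PKS (ketosynthase, chain length factor, acyl carrier protein) in just one region, hypothesize that it makes the whole compound. How well decoration genes predict producers isn't established, and a halogenase shared by the candidates won't separate them.

Experience with ranking also varies between labs, so compare the three ketosynthase transcripts in matched producing and nonproducing cultures of your isolate. One that alone increases with the compound marks the likely source. Knockout and complementation could then justify a firm name.

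For the deposit, describe all three as type II PKS clusters, add "putative" plus your compound's name to the one these checks support, and state the evidence in a note.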